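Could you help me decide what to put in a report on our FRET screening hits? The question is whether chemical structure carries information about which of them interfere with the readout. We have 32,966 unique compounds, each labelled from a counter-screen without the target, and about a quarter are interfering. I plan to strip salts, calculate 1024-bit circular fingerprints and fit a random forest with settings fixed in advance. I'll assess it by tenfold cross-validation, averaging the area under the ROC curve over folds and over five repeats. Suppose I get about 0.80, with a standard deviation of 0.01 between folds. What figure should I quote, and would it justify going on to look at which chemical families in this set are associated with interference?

The detail that matters is that your settings are fixed in advance and every score comes from held-out compounds. A forest with 1024 features can certainly memorise chance patterns in its training data, but those would not predict the omitted fold, where they would give an AUC near 0.50. Each fold contains about 3,300 compounds, roughly 820 of them interfering, so sampling noise in its AUC is around 0.01, much as you suppose. Chance fitting cannot account for 0.80.

Close analogues will fall on both sides of the splits, so the figure describes compounds like those in this collection and may be lower for new scaffolds. For your question, though, relatives sharing interference behaviour is exactly the structural information you are seeking.

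Quote a mean ROC AUC of 0.80, with a between-fold standard deviation of 0.01, from five repeats of tenfold cross-validation. That justifies going on to the chemical families, reporting each family's size and interference rate against the overall rate of about 25%.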